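A tendon researcher naturally assumes that fibrils showing more percentage stretch have been pulled to a greater length. Yet methylglyoxal shortens collagen's resting repeat spacing, from which stretch is calculated. Treated fibrils can finish exactly where controls do and still appear far more extensible.

An RNA analyst likewise trusts that scaling by total reads removes sequencing depth. For genes that do not rise proportionally, it leaves a depth trend that distorts their correlations. Both workers attribute to the specimen something contributed by the reference.

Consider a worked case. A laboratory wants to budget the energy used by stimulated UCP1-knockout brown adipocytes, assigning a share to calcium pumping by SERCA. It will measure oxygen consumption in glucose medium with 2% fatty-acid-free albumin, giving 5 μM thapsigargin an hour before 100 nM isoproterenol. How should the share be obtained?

The share rests on a starting level that the inhibitor can reach, and any movement there will be booked as a change in response. Resting respiration corresponds to collagen's resting spacing, while assuming that drug and agonist effects add is the counterpart of assuming proportional counts. In these cells thapsigargin can elevate resting respiration without altering the peak. Subtracting a post-drug baseline or inhibitor-only wells then assigns SERCA an unsupported share.

Record untreated respiration first, then the hour with drug or vehicle, then the stimulated peak. For each group, subtract the mean pre-drug rate from the mean peak. Divide the drug group's rise by the vehicle group's and subtract from one. Enter a SERCA share only if this fraction is convincingly above zero and toxicity is excluded.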